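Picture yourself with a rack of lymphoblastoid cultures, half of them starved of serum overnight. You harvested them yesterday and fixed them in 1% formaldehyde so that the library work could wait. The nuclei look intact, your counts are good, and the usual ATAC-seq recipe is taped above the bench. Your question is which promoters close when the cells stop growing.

Now, that recipe says 37 degrees, but you should tagment at 55. The recipe was written for native nuclei, where extra heat weakens enrichment at transcription start sites. Fixation turns that response around, and the hotter reaction gives you roughly half again as much enrichment. Promoters benefit, and CTCF sites possibly do too. What do you pay? You get more mitochondrial reads and a little less enhancer coverage, which is reasonable for your question. This hasn't been widely tested, so try both temperatures on spare nuclei and compare enrichment before committing the rack.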